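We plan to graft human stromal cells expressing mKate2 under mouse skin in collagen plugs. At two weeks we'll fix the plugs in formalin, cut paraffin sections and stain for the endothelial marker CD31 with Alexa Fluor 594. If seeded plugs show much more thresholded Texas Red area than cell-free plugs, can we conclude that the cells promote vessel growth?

Best answer: Your groups differ in a label as well as in a treatment, and your reading assumes that the label dies with the cells. Preservation often spares the molecular feature that an instrument picks up. Bacteria in ethanol-preserved milk, for example, can keep enough DNA for sequencing even through a digestion that clears away host DNA, though nobody knows why.

Here the grafted cells may keep their colour, and your filters would accept it along with the dye. Only seeded plugs would gain that area, so the mere presence of the graft could pass for new vessels.

You couldn't draw your conclusion yet. mKate2 needs neither an antibody nor retrieval to be seen after formalin fixation, embedding and dewaxing. The evidence is qualitative and from mouse airway, and heat retrieval might dim it, so check your own material. Take plugs seeded with labelled and unlabelled cells through your exact procedure, omitting antibodies, and image them at one exposure. Extra signal in labelled cell bodies would implicate the reporter. Unless that is excluded, detect CD31 with Alexa Fluor 647, after checking the antibody-free labelled plug for bleed-through.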